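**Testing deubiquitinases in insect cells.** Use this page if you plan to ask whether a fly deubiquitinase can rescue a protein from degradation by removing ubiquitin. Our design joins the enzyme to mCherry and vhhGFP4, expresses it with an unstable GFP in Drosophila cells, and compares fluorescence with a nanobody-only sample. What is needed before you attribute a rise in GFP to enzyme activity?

This nanobody binds very tightly. In human 293T cells, it lets even dead USP7 stabilize a GFP reporter, so treat that as a risk in fly cells.

1. Include a matched dead fusion, because the nanobody alone lacks the enzyme's bulk and surfaces.
2. Build both fusions with wild-type and R35Q nanobodies. R35Q restores dependence on catalysis in the human system but needs checking here.
3. Compare GFP at equal mCherry to control for expression.
4. Credit catalysis only with a tether whose active fusion is bright while its dead partner stays near baseline.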